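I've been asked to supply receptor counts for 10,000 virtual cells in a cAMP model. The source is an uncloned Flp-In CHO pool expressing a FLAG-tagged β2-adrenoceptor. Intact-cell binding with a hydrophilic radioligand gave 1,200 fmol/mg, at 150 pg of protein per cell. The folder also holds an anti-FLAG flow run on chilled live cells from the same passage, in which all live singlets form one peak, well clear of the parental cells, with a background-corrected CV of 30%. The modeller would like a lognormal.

Bulk binding fixes only the average, and antibiotic selection guarantees only resistance. With some receptors, even a pool with a single integration site contains everything from undetectable to very bright cells. A narrow curve then exaggerates how many cells can respond and understates what they carry. If I had only Bmax, I would have to compare broad mixtures with the narrow case.

Here, though, the distribution has been measured, and it is one tight positive peak. The run includes all live singlets, has a parental control and comes from the passage used for binding. Both the stain and the radioligand report surface receptor. A single narrow distribution is appropriate, so I'll build it as requested.

First, I convert the binding result. The mean is M = 0.602 × Bmax × P, with Bmax in fmol/mg and P in picograms per cell. That gives 0.602 × 1,200 × 150, or about 108,000 surface receptors per cell.

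Second, I take the width from the measured CV. With c = 0.30, σ² = ln(1 + c²) = 0.086, so σ is about 0.294.

Third, I set μ = ln(M) − σ²/2, which is about 11.55. The subtraction keeps the arithmetic mean at M.

Fourth, I draw 10,000 normal values with that μ and σ and exponentiate them. About 95% of the counts should lie between 58,000 and 185,000.

Fifth, I check that the draws average close to M, that essentially none would count as negative, and that the upper tail matches the flow histogram once it is scaled to the same mean.

Then I'll send the counts to the modeller, with a note that the mean came from binding and the width from flow cytometry.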